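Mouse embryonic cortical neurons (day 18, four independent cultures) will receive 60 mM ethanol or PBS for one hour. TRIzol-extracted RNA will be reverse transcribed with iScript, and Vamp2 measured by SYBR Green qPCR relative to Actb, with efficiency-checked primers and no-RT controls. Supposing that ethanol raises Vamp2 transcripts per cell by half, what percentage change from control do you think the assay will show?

The assay reports Vamp2 divided by Actb, so I first need to ask whether the denominator holds still. Ethanol can affect the neuronal cytoskeleton, and Actb transcription responds to signalling, so a shift is conceivable. To hide the increase completely, though, Actb would itself have to rise by half. A 10% rise would bring the apparent increase down to about 36%, while a 10% fall would push it to about 67%.

How much movement do I expect in one hour? Actb mRNA is a large pool with a half-life of many hours. Taking ten hours as a rough figure, even a complete halt in transcription would lower it by only about 7%, and doubling transcription would raise it by a similar amount. An hour of 60 mM ethanol should not kill these neurons or cause wholesale RNA decay, so I have little reason to expect a shift large enough to change the reading. I would take this more seriously after days of exposure.

I also wonder whether the increase could be diluted between the cells and the fluorescence signal. Differences in TRIzol recovery should affect both transcripts together, and any fixed difference in how well iScript copies them cancels when I compare ethanol with PBS. Genomic DNA could add a constant background, especially since Actb has pseudogenes, but the no-RT controls would reveal that. With primer efficiencies checked, the ratio should carry through faithfully.

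I therefore expect the assay to show an increase of about 50% over control, or 1.5-fold. With near-perfect amplification, that corresponds to a ΔΔCt of about −0.58, with Vamp2 crossing threshold a little over half a cycle earlier relative to Actb.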